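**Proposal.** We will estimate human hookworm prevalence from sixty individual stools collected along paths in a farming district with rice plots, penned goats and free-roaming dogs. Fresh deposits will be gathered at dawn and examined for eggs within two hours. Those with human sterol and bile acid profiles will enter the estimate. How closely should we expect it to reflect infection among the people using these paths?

**Review.** Hatching before examination is the familiar hazard, but your prompt microscopy addresses it.

However, one indirect sign determines membership of the sample, and anything else showing that sign gets averaged in. In fly brains, fluorescence meant to identify mutant cells also appears in nonmutants, probably through epigenetic silencing, and distorts the measured effect.

Here dogs could slip in, and their hookworm eggs resemble ours. If they are more often infected, your estimate will be high. Ancient faeces with human lipids can be rich in dog DNA, possibly from dogs eating human food or waste. For fresh stools, that is a suspicion to test.

Please don't let lipids settle the host. Sequence DNA from about 0.25 g of each accepted stool's interior, regardless of appearance, and compare dog and human reads with blanks and known stools of both species. Report dog-dominated samples as possibly canine, and calculate prevalence without them.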